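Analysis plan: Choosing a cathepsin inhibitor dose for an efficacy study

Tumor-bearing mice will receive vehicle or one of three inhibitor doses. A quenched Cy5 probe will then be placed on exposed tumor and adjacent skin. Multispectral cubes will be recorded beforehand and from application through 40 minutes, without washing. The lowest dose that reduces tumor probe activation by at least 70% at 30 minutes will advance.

The dose decision depends on excluding fluorescence from intact probe. Inhibition leaves that glow in place, so counting it as activation would make effective doses look weak. First-frame subtraction is insufficient because pooling, drainage and consumption change the glow over time.

We will therefore give intact probe its own reference, measured on skin immediately after application. The activated reference will come from vehicle tumors at peak activation. Matching autofluorescence will be subtracted from both, and acquisition settings will be identical throughout. Each cube will be fitted with nonnegative coefficients:

I = a·Activated + u·Intact + b·Tissue + s·Stage.

Tissue and Stage will come from each animal's pre-probe cube. We define A as summed tumor a at 30 minutes, less its pre-probe value, per treated area. Percent reduction is 100 × (1 − mean A for the dose / mean A for vehicle).

The accuracy gained is not established, so we will report whether dropping Intact changes the selected dose. Skin must show little activation, and the normalized references must differ beyond replicate variation. Indistinguishable spectra or erratic coefficients will trigger a single-spectrum, baseline-subtracted analysis with an excess-inhibitor control.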